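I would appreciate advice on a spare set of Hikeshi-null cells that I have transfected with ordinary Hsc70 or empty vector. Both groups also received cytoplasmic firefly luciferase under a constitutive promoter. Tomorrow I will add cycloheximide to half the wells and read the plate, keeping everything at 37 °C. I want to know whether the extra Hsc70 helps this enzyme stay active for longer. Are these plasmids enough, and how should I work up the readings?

Compare the fraction of light that survives the translation block with and without added Hsc70. Apply 25 μg/ml cycloheximide for two hours, subtract background, and divide each group's treated signal by the signal from its own untreated wells. That division accounts for differences in how much luciferase the two groups made.

Your plasmids are enough. Ordinary Hsc70 misleads in Hikeshi-null cells when it is meant to act on a nuclear protein such as HSF1 and light stands in for transcription. It then needs a nuclear localization signal, because otherwise it largely misses its target and may raise the signal by protecting luciferase. Your target is cytoplasmic luciferase itself. The chaperone needs no import to meet it, and protection is the very thing you want to measure.

Go ahead with the untagged protein, confirm its expression by immunoblot, and repeat with independent transfections. Consistently higher retention than with empty vector means that added Hsc70 prolongs the enzyme's activity. Similar retention means that you detected no benefit over this interval.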